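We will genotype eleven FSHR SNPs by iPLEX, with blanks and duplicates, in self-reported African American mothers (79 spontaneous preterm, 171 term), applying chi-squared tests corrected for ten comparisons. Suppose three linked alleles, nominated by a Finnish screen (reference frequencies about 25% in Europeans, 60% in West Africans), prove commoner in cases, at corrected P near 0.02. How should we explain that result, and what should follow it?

An FSHR allele is fixed at the mother's conception and stays the same through pregnancy, labour, sampling and storage. Its first real chance of being misrepresented comes during amplification and primer extension, when degraded DNA or a neighbouring variant under a primer could make it drop out. Duplicates could repeat that error, but a false association would generally require it to affect cases and controls unequally. That is unlikely with shared handling, and can be checked through call rates, cluster plots and Hardy-Weinberg proportions.

The allele also arrives with an ancestral background, so it could be commoner in cases simply because they have more African ancestry. However, a corrected P of 0.02 implies a nominal P near 0.002. With 158 case and 342 control chromosomes, that requires a frequency difference of roughly 15 percentage points. Since the reference populations differ by 35 points, ancestry alone would need cases to average over 40 points more African ancestry. African American groups typically average around 80%, leaving no realistic room for that gap. A plausible difference of five points would shift allele frequency by under two points, which could flatter the P value but would explain little of the signal.

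The result is therefore best read as a probable association between a maternal FSHR haplotype and spontaneous preterm birth, supporting the Finnish finding if the risk alleles match. The three linked alleles represent one signal and may only tag the causal variant. The implied allelic odds ratio, roughly 1.8, is probably overestimated in a sample this small. The next steps are haplotype analysis and replication in a larger independent cohort, with ancestry adjustment to refine the estimate, followed by fine mapping and tests of receptor expression or function if the association holds.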